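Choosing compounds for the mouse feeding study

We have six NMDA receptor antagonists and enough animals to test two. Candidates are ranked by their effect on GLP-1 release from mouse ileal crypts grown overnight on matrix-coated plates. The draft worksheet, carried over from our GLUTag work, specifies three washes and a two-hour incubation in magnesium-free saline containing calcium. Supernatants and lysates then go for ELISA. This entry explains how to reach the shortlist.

A ranking from that worksheet could favour whichever wells lost the most cells. Established crypts can detach rapidly without Mg²⁺, even though GLUTag cells tolerate its absence. Integrins probably need it to grip matrix, and calcium substitutes poorly. The warning rests on one laboratory's unquantified observation, so validate these steps locally.

1. Put 1.2 mM MgCl₂ in every wash and, by default, every stimulation. This matters most, because crypts lost in washes reduce signal and those lost later shrink the lysate.

2. Before using less, take spare wells through the entire procedure with 1.2, 0.6, 0.3 and 0.1 mM during stimulation. Count attached crypts in the same fields before and afterwards, and measure LDH leakage, basal release and the forskolin/IBMX response. Adopt the lowest level that behaves like 1.2 mM, since no safe threshold is known.

3. Allow for channel block before rejecting a compound. Neuronal estimates at −60 mV leave about 7% of channels unblocked at 1.2 mM and 22% at 0.3 mM, so effects may be hidden.

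4. If no reduction is tolerated, try modest KCl depolarization to ease the block, with matched controls because KCl itself releases hormone. Alternatively, rank in Mg²⁺-free GLUTag cultures after confirming receptor subunit and GLP-1 expression.

5. Test each antagonist alone and with agonist plus glycine. Pilot 10 and 300 µM glycine, because the effect may depend on it, and allow for release rising or falling. GluN1 knockdown can check specificity.

6. Recheck attachment on every plate and spin supernatants to remove floating cells. Calculate percentage secretion from hormone amounts as 100 × supernatant / (supernatant + lysate). Losing half the lysate nearly doubles a low value.

7. Shortlist only compounds whose effects repeat with attachment and total hormone preserved, so that animals are not spent on an artefact.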